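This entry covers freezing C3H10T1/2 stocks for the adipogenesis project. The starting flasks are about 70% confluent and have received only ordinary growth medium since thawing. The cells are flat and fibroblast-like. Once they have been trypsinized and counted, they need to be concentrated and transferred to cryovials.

1. Confirm that the flasks were never induced, because only differentiated cultures need both fractions checked. For unknown reasons, C3H10T1/2, human marrow stromal and mouse ear mesenchymal adipocytes can float, while day-six OP9 adipocytes, however large, are expected to pellet. Floaters are harvested and washed, and pelleted adipocytes are gently sorted by size.
2. Spin at 200 × g for five minutes, since these uninduced cells lack the lipid to float.
3. Discard the supernatant as usual and resuspend in freezing medium, because your stock is in the pellet.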